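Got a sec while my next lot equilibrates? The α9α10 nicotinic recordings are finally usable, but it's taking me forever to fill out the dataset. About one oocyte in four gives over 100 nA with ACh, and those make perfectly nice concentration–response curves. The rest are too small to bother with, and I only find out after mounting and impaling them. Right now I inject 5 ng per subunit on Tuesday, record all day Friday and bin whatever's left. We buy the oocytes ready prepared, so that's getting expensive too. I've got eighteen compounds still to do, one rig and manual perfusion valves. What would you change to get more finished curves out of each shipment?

I'd stop binning them on Friday. Three days is early for α9α10, and many of your small responders may be usable on days five to seven. Keep this lot at 16 to 18 °C with antibiotic and fresh medium, remove any dying cells, and retest on Monday. If that helps, shift delivery and injection to Thursday or Friday so the best days fall within the following week.

On the next shipment, also compare your 5 ng with 15 to 20 ng per subunit. If both remain poor and these are human clones, adding an alfalfa mosaic virus leader to the constructs can improve expression substantially.

Make failures quick by giving one near-maximal ACh pulse as soon as the clamp settles and moving on if it's under 100 nA. When you get a good cell, use it straight away, and run a second or third compound if the ACh control recovers to within about 10 to 15 percent. Vary the order between cells and leave compounds that wash out slowly until last.

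Finally, screen all eighteen at two concentrations, then reserve six- or seven-point curves for the active ones, aiming for five cells across at least two batches. Load the whole dilution series before impaling, so a good oocyte never waits on your pipetting.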